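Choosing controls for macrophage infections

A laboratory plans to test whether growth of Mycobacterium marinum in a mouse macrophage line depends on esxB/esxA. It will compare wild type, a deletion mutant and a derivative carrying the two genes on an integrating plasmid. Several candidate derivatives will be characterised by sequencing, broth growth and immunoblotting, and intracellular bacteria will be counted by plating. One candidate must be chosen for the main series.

Selecting by EsxA band alone can eliminate a useful strain. In Dictyostelium, an integrated complement can restore roughly wild-type growth although its broth cultures show no EsxA on blots that readily detect wild type. The cause and frequency are unknown. Rescue at very low expression has also been reported in mammalian cells, but it must be tested with the cell line and construct at hand.

Retain all candidates with the correct genotype, correct insert and normal broth growth. Blot their lysates and filtrates for both proteins, with long exposures and both reference strains. Then infect macrophages with the candidates, wild type and deletion parent in parallel, under the line's usual conditions. Remove and suppress extracellular bacteria, verify similar initial counts, and compare fold increases across independent experiments.

Present expression and growth as separate findings. Restored growth does not demonstrate normal secretion or phagosomal damage, each of which needs a direct assay. For the main series, choose a candidate that reproducibly outgrows the mutant and approaches wild type in these macrophages, whether or not EsxA is visible.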